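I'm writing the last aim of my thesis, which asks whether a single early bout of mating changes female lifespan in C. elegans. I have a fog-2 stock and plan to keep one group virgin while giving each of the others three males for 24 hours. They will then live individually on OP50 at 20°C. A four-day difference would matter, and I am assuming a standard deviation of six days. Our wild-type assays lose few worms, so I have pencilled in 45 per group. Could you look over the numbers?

Your margin comes from self-fertile hermaphrodites, but your controls will spend their whole lives without sperm. Such females can lose over half their number to vulval rupture. Retained oocytes might be responsible, though that is untested. Crawling off in search of mates, the loss people tend to expect, is likely to be negligible.

Your mated group will be largely spared rupture, but limiting mating to one day will not protect it from internal hatching. The sperm can last until the egg-laying system is failing, so expect to lose about half that way. Plan on only 40–45% of either group dying of old age, which would leave you 18–20 deaths from 45 animals.

Here is what I would do.

1. Set the target using 16 × (standard deviation / difference)², which gives about 80% power at two-sided 5% significance. You need 16 × (6 / 4)², or 36 age-related deaths in each group.
2. Divide 36 by 0.40 and start 90 per group. This is the change that matters most. If you cannot repeat the experiment, use 0.33 and start 110.
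3. Cover unsuccessful matings separately. Until you know your own rate, allow for roughly 30% failing, a figure borrowed from hermaphrodites. About 130 crosses should supply 90 females with progeny.
4. Decide now that rupture means intestine protruding through the vulva, and record when and why each animal leaves the study.
5. Follow a pilot through its entire lifespan and update the numbers. Support for these rates is limited and reports elsewhere are mixed, so they may not hold with your handling.
6. Give exclusions by cause and group in the thesis. Even if each group loses half, the remaining halves have been selected differently.
7. State that the retained lifespans describe females that escaped both events. Add a comparison counting rupture and hatching as deaths, because censoring them does not guarantee an unbiased answer.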